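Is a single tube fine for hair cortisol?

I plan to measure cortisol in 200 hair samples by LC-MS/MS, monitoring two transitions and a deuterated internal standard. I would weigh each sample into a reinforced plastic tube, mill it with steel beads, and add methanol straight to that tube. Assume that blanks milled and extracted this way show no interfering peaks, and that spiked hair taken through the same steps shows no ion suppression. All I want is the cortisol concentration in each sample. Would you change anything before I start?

Best answer: No, your procedure suits this assay.

There is a related job for which I would change it. When hair is milled with steel beads in reinforced plastic tubes, putting methanol into the milling tube brings more contamination into the extract. In untargeted LC-MS, that raises the background, and blank filtering can then remove real metabolites that overlap with contaminants. For that work, you move the dry powder to a clean tube, weigh it before adding solvent, and divide the intensities by that mass.

You are measuring one known compound, however, and your controls cover both ways the extra material could affect it. The milled blanks show that nothing is being mistaken for cortisol, and the spiked hair shows that its signal is not being suppressed. That holds wherever the contaminants come from. Moving the powder would cost you some sample and 200 extra weighings for no gain.

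Add the methanol and internal standard to the milling tube, run your usual batch controls, and report cortisol per milligram of hair weighed in.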